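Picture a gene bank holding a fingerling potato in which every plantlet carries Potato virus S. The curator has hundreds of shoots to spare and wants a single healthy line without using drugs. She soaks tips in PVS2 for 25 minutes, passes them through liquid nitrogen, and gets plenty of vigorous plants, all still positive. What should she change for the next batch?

She should prolong the soak until only about 3–5% of frozen tips regrow into shoots, starting near 135 minutes at 22°C. Protection that suits the meristem probably saves its infected neighbors too. Poor regrowth is not sufficient in itself, however, because a shortened soak loses tips and leaves the virus. Nor should she expect a cure from moderate overexposure, or from long soaking without freezing. She needs the extreme exposure, the freeze and a few hundred tips. The evidence is limited, so she must pilot the timing, test every plant and retest the negatives.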